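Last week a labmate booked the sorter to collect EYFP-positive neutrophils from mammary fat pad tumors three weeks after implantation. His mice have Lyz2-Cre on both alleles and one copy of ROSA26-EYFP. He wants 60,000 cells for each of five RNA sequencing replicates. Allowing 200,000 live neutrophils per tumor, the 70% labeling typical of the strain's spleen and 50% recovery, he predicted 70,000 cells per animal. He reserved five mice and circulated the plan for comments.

Taking the labeling rate from healthy spleen is common practice, but it can overstate a tumor harvest three- to fourfold. Within mammary tumors, he should be prepared for only about 20% of neutrophils to be EYFP-positive, and about half of monocytes, macrophages and CD11b+ dendritic cells. Having Cre on both alleles does not reliably close that gap. I suggested these revisions.

1. Redo the budget with a labeled fraction of 0.2. Live target cells × labeled fraction × recovery becomes 200,000 × 0.2 × 0.5, or 20,000 cells per mouse. Dividing 60,000 by that yield, and rounding up if needed, gives three mice per replicate and fifteen overall.
2. Run a pilot at three weeks before committing the cohort. The evidence for 0.2 is narrow and other groups' experience is mixed, so his own value should replace it. He should gate live CD45+ CD11b+ Ly6G+ cells first, and only then score EYFP against a Cre-negative mouse with the same tumor.
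3. Stain lung and blood from those pilot animals. Lung neutrophils are likely to be better labeled. If virtually all alveolar macrophages are positive, a weak tumor result does not mean that the driver or reporter is faulty.
4. Collect both EYFP-positive and EYFP-negative tumor neutrophils and test the reporter locus by genomic PCR. The cause of low labeling is unknown. Young cells may not yet have recombined, or recombined cells may fluoresce poorly in the tumor.
5. Decide which cells the sequencing should represent. A labeled fifth may differ from the remainder, so a question about tumor neutrophils as a whole calls for sorting by surface markers alone. On his assumptions, that would give 100,000 cells per mouse, and five mice would suffice.

If he specifically needs reporter-positive cells, he should plan on fifteen until the pilot is done.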